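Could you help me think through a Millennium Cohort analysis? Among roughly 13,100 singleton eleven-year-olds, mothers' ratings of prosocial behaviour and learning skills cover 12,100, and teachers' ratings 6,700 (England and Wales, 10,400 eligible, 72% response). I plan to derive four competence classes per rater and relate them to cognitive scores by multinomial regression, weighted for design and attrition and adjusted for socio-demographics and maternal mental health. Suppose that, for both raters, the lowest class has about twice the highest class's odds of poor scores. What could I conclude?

The classes record adults' impressions of behaviour, while the cognitive scores record the child's own test performance, so a rater's generosity cannot produce both. Ratings of learning skills do partly respond to visible ability, however. That overlap could supply a good share of the association, which limits causal interpretation without making it false.

Selection could also give a signal, since only about half the children have teacher ratings. Much of that gap is by design, because only England and Wales were eligible, and roughly two-thirds of eligible children have usable ratings. To manufacture doubled odds, inclusion would have to depend strongly on competence and cognition jointly, beyond what the weights and covariates capture. If no association existed, the mothers' ratings, covering about 92% of the sample, should give odds ratios near one. They show the same doubling, so teacher non-response is an unlikely explanation. Refitting the mothers' model within the teacher subsample would show how much selection matters.

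The supported conclusion is that children rated lowest in competence, at home or at school, have about twice the odds of poor cognitive scores at eleven, independently of the measured family factors. The teacher result applies to England and Wales. Neither result establishes the direction of causation, or that both raters identify the same children.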